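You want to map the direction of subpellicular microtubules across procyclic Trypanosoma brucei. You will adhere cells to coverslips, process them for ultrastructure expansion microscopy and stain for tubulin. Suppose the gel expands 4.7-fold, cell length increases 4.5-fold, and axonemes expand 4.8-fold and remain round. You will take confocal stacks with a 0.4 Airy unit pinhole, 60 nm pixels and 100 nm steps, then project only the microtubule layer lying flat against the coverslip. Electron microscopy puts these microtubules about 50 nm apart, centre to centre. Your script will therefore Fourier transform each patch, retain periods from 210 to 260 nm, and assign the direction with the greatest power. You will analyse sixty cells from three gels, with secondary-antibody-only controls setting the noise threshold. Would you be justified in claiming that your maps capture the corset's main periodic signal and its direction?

A spacing of 50 nm expanded 4.7-fold becomes 235 nm, in the middle of my window. The 60 nm pixels give nearly four samples per period, and a high-aperture objective with the small pinhole should transmit that period, although at much reduced contrast. Projecting only the flat layer limits foreshortening and overlap with the far side of the cell. Cell length and round axonemes also reassure me that there is no gross failure of expansion.

But neither measurement tells me how neighbouring corset microtubules moved apart. Length runs mostly along them, and the axoneme is a different structure with different links. The corset is a tightly crosslinked sheet, attached here to glass before embedding. It could expand unevenly, with microtubules staying together in pairs or small groups and wider gaps opening between them, while the cell as a whole reached the expected size. Even without that, my window admits only original spacings of about 45 to 55 nm, a narrow allowance around an approximate figure.

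What would my script do if the strongest stripes repeated at 400 or 500 nm? The microscope would transmit them much better than a 235 nm pattern, yet I would discard their fundamental frequency before looking. The script would still choose a direction from the remaining power. That might come from a harmonic or a cell edge, and so be roughly right, or it might be noise. Secondary-only controls would not settle this, because a brightly stained patch has more photon noise at every frequency and could pass their threshold without any true peak. Sixty cells from three gels would simply repeat the same filtering choice.

I do not know that the main period lies outside my window, but this analysis could never show me that it did, so the claim is not yet justified. I will first inspect unfiltered images and full spectra from each gel, then set the band around the peak actually present, checking that the assigned direction follows the visible microtubules, perpendicular to the Fourier peak.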